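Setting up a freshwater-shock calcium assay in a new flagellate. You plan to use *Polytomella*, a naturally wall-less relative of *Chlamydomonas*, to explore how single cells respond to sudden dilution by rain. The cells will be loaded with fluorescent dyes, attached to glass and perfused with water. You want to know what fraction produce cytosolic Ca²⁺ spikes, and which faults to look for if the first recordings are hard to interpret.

A cell without a wall is not necessarily a better reporter of hypo-osmotic shock. In dye-loaded *Chlamydomonas reinhardtii* attached to glass, near-pure water triggers Ca²⁺ spikes in about half or more of walled CC1021 and CC125 cells, but no detectable spikes in wall-deficient cw15 or CC3395. That ranking is not established for other algae, so run your organism beside a known responder. On its own, a flat trace cannot separate an unresponsive cell from a faulty assay.

1. Load your cells and CC1021 with dextran-conjugated Oregon Green BAPTA and Texas Red.
2. Shock about 20 cells of each for 60 seconds, switching from buffer to deionized water containing 50 µM CaCl₂ at 3 ml/min. Keep the shock strong, since withdrawing 50 mM sorbitol fails even in walled *Chlamydomonas*.
3. Record buffer-to-buffer controls for both.
4. Image the cell body at 200-300 ms per frame, then smooth and baseline-correct the green/red ratio.
5. Count rises above 3% that last more than one frame. This needs a signal-to-noise ratio of at least 10. The reference spikes average only about 6%, and a third to a half of CC1021 cells may not respond.

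If neither organism spikes, check loading, noise and perfusion before judging either.

If only CC1021 spikes, check your cells' signal-to-noise ratio and whether their dye responds. Try 120 mM NaCl in Ca²⁺-containing buffer, which works in cw15. Should either check fail, return to loading, noise and perfusion. Should both pass, your organism responds poorly in this assay, although that does not show that its lack of a wall is responsible. Move the rain-shock work to CC1021 or CC125.

If your cells spike well above their buffer control, keep *Polytomella* and begin the main experiment.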